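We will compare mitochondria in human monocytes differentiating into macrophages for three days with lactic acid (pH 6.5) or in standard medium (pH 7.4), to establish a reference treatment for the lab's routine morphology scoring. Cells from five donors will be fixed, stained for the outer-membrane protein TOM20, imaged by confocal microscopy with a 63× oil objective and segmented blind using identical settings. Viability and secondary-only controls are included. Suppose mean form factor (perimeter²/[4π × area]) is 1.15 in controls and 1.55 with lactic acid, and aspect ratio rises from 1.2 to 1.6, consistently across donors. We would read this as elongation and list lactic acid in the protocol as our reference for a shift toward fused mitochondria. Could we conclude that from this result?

Let's start with what gets measured, which is the outline of each patch of TOM20 signal that the software treats as one object. Blinding, matched settings and five donors make me believe the outlines changed, and your controls address dying cells and nonspecific secondary staining. But a confocal resolves only about 200 to 250 nm laterally, so separate mitochondria lying closer than that become one object, just as fused ones do.

Do the numbers help? Your controls are nearly round. If I stretch a smooth ellipse to an aspect ratio of 1.6, its form factor only reaches about 1.1. Pixelation adds something, but 1.55 suggests lobed or bent outlines, or a mixture of round objects and much longer ones. Those could be tubules. They could also be touching spheres, since two circles just in contact have a form factor of 2 and are twice as long as they are wide. Mix such pairs about equally with your control objects and you get roughly 1.6 on both measures, almost exactly your result, with no elongation or fusion at all.

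Would lactic acid have a reason to crowd them? It might, because three days of acid exposure during differentiation could alter cell spreading, mitochondrial number or transport. That would repeat across donors and survive blind analysis. And TOM20 can't tell us whether neighbouring outlines share an interior.

So you could report less circular TOM20 objects, but neither elongation nor fusion is established, and a reference treatment would pass that ambiguity into all your later scoring. I'd hold off listing it and test continuity once in both conditions, by photoactivating a matrix-targeted fluorescent protein in a small spot. List lactic acid as the fusion reference only if the signal promptly spreads through longer structures in the treated cells.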